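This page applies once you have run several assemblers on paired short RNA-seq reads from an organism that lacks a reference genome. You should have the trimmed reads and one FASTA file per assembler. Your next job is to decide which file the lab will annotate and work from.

1. **Apply a 200-base minimum throughout.** Unequal cutoffs distort comparisons.
2. **Run RSEM-EVAL and TransRate with the same reads.** Using just one largely preselects your assembler. RSEM-EVAL follows completeness, and its size penalty lets bloated, misassembled candidates through. TransRate prefers lean, accurate candidates, even fragmented ones.
3. **Put the rankings side by side.** They may agree or nearly reverse. Other labs' experience is mixed, so check each dataset.
4. **Record all four BUSCO categories.** A completeness threshold alone admits redundant assemblies.
5. **Count known proteins nearly spanned by one contig.** Pooling contigs conceals broken genes.
6. **Compare duplicated BUSCOs and uncovered bases across candidates.** Some duplication is biological, so look for relative excess.
7. **Let steps 4–6 settle disagreements.** Normally, drop fragmented or incomplete candidates and take the leanest of the comparably complete ones. Allow more redundancy for isoform discovery, and favor TransRate when false transcripts are expensive.
8. **Log both scores and your reasoning.** This selection rule is unvalidated practical advice, so others need to see the trade-off.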